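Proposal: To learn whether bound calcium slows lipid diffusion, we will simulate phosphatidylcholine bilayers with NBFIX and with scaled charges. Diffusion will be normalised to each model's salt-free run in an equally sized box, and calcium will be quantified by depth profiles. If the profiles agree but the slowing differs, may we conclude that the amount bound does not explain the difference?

Review: Readers will worry that the models differ in baseline mobility, but your salt-free references cover that.

The weaker link is treating overlap as association, since things that merely sit side by side then get scored as partners. In microscopy, a protein on the edge of a clathrin-coated pit can thus be credited to a different pit next to it. Here, hydrated ions overlap coordinated ones in depth, inflating apparent binding. You might discard the very explanation that you set out to test.

The conclusion would not follow. NBFIX leaves far less calcium directly touching phosphatidylcholine, although its profile can resemble the charge-scaled one. For every frame, count the distinct ions within 0.325 nm of any phosphate or carbonyl oxygen. Report the mean per lipid against bulk concentration, and relate the slowing to that number.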